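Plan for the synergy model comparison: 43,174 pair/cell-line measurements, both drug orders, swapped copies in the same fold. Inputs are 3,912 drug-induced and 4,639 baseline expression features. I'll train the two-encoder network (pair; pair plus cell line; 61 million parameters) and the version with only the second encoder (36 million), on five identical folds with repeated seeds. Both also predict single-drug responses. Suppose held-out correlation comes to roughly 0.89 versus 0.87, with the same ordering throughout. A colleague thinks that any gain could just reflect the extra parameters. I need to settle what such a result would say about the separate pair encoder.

Removing the pair encoder changes both structure and size, so the colleague's alternative deserves weighing. Moving from 0.87 to 0.89 corresponds to roughly 14% less unexplained variance. For size alone to account for that, a 1.7-fold increase in parameters would have to deliver the whole improvement. Yet the smaller network already has over 800 parameters per measurement, and swapped copies add no independent observations. It is unlikely to lack fitting capacity. Extra width can still ease optimization, but returns at this scale are usually small, provided both models are comparably tuned and trained to convergence.

The pair encoder also receives no information unavailable to the other encoder. What it adds is a representation that must be shared across cell lines, a plausible advantage when the same pairs recur. Both models have the single-drug task, so that cannot explain the difference.

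Leakage is a second possible concern, but keeping swapped copies together removes the direct route. A pair may still appear in training with another cell line. That is fair to both models, although it limits the result to predicting new pair and cell-line combinations.

The likeliest reading is that the separate pair encoder gives a modest, consistent benefit, with parameter count an unlikely main explanation. The result would not strictly exclude a contribution from size or show an advantage for unseen pairs. Widening the single-encoder model to about 61 million parameters on the same folds would answer the colleague directly, and it should remain nearer 0.87 than 0.89.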